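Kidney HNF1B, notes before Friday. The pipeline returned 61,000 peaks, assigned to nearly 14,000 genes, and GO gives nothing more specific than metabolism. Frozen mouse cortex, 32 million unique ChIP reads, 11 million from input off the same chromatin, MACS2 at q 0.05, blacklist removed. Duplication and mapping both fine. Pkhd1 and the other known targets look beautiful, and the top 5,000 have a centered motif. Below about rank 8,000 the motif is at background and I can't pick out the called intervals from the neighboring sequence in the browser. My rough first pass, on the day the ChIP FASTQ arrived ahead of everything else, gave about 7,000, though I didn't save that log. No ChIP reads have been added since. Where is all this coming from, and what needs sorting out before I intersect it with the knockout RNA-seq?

My best bet is that the shallow input is generating the extra calls. The first pass must have run without a control, since only the ChIP FASTQ had arrived, and its 7,000 peaks agree with where the motif gives out. Without a control, MACS2 estimates local background from the surrounding 10 kb of the ChIP. With one, it uses the input, and wherever a sparse or uneven input underestimates the ChIP background, noise can become significant, even with matched chromatin. Without the old log, that's still unproven.

I'll start with the header of the pipeline's _peaks.xls, looking for --scale-to large or --to-large, --nolambda, a -p overriding q, the genome size, and a too-short fragment estimate, which can also multiply calls. It will also show whether the right input was used and how many reads survived filtering.

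Then I'll call the same ChIP BAM three ways: without a control, with the input at default scaling, and exactly as the pipeline did. The first two get q 0.05 and --nomodel --extsize set to the measured insert size, then a repeat at q 0.01 to expose borderline calls. If only the pipeline version balloons, it's the settings, and I'll correct them. If both input runs balloon, I'll take the peaks called only with input, plot ChIP and input coverage across their summits and flanks, and compare motif frequency with matched random regions. Flat, motif-poor additions would implicate the control, and I'd set it aside for calling. Later I could sequence it to at least 32 million unique reads, or remake it if complexity is poor, and retest. If all three balloon, I need to compare the BAM processing with my first pass.

For Friday, if the input is responsible, I'll use the no-control list, probably about 7,000, minus blacklisted regions and sites with an obvious matching input pileup. I'll confirm Pkhd1 and the other targets remain, report each run's count, and label the set provisional. The known targets and centered motif say the ChIP worked. The tail shouldn't go into the intersection, because 14,000 genes would overlap most of any expression list, which also explains the vague GO result.

I'll redo gene assignment with promoter and distal peaks separated, test up and down genes separately against a background of expressed kidney genes, and check that the conclusions hold with just the top 5,000.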